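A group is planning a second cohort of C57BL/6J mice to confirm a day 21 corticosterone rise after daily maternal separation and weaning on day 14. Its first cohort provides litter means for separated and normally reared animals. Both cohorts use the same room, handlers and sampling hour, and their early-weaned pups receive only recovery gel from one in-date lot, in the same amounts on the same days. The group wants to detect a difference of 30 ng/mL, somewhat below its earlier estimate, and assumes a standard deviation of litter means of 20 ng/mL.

An earlier effect size becomes unreliable when the weaning diet changes. Low-protein, vitamin-free gel alone can depress growth and raise corticosterone, whereas moistened chow can leave both near control values. Moving between them may remove the effect altogether. Here, both cohorts receive the same lot of gel on the same regimen, without chow. The first cohort is therefore a suitable guide, and the ordinary power calculation applies without a new diet pilot.

For 80% power at a two-sided α of 0.05, the number of litters per group is approximately 16 × (SD/difference)². Substituting gives 16 × (20/30)², or about 7.1, which rounds up to eight litters per group. Choosing a target slightly below the earlier estimate is a sensible allowance for sampling error. Add a margin for failed pregnancies, and analyze litter means because littermates are not independent.

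The group can proceed with its existing humane endpoints for poor growth. As with the first cohort, the result describes the whole treatment, including separation, early weaning and the gel diet.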